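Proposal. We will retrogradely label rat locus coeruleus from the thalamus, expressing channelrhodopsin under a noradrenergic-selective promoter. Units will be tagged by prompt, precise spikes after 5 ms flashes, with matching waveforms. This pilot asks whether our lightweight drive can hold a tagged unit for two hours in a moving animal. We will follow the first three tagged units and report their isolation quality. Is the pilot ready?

Review. Admission depends on a fixed performance limit, and such limits favour strong cases over weak ones. In this nucleus, cells with small photocurrents may respond only to long pulses. They ordinarily merit tags, because activation appears to inhibit neighbouring cells, though reports conflict and anyone taking a census should check this.

For that omission to mislead, however, the conclusion must depend on how many cells qualify or how representative they are. Yours concerns the mechanical stability of a drive. You may well pass over slow responders, but that cannot change whether the three chosen units stay isolated for two hours. Prompt responders are perfectly good test objects.

Run the pilot as written, with the short-pulse criterion.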